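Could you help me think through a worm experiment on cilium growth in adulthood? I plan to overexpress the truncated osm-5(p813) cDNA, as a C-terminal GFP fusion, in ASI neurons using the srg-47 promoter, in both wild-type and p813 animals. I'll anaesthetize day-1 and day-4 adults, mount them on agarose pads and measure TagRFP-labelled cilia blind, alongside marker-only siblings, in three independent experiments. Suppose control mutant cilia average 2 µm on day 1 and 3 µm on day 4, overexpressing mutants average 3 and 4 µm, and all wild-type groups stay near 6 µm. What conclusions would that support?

Let's put the rates side by side. Control mutants gain 1 µm in three days, about 0.33 µm daily, and so do overexpressing mutants. The transgene's 1 µm advantage is already present on day 1. Could a ceiling be hiding faster growth? At 4 µm we are still 2 µm below wild type, so we have no particular reason to think so.

Next we ask whether GFP could be responsible. It adds about 27 kDa and could hinder assembly into the transport complex, but that should weaken rescue or shorten cilia. We see longer mutant cilia and unchanged wild type, so disruption is a poor explanation. GFP might stabilise the fragment, but that would still mean the fragment supplies activity. Because we trace TagRFP in every group, we also aren't mistaking the fusion's distribution for length.

We can conclude that mutant cilia lengthen during adulthood, and that the overexpressed truncated fusion partially rescues their length at both ages without altering wild type. This fits residual function in truncated OSM-5. The benefit is established by day 1 and then maintained, so these numbers show no acceleration of adult growth and don't establish that the fragment causes the normal age-related recovery.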